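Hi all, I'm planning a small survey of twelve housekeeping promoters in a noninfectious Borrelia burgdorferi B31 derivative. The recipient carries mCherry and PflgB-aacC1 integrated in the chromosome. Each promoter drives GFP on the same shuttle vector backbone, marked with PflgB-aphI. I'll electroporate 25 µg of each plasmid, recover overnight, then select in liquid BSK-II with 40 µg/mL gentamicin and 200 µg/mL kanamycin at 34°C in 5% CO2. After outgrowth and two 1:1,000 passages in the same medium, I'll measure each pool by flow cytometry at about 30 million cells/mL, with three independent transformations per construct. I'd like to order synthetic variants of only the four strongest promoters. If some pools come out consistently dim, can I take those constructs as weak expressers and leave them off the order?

The main way a dim pool could mislead is by containing cells that survived without the plasmid. Kanamycin selection at 200 µg/mL is standard for B. burgdorferi, but this recipient already expresses an aminoglycoside resistance enzyme, so cross-protection deserves a look. The aacC1 product, AAC(3)-I, has a narrow substrate range that includes gentamicin but gives no useful protection against kanamycin. The two markers are routinely combined in this organism, and the shared flgB promoter does not change their specificities.

Liquid selection also omits the colony isolation that would normally separate transformants from survivors. However, two 1:1,000 passages dilute nongrowing cells a millionfold, and continued kanamycin selects against plasmid loss. A spontaneous resistant mutant could take over an occasional poor transformation, but is unlikely to do so in all three replicates of one construct while sparing others on the same backbone. A mixture involving a strong promoter should also show bright and negative populations by flow, rather than one dim peak.

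GFP needs oxygen to mature, which could matter in anaerobic culture, but an ordinary 5% CO2 incubator should supply enough, and all constructs share the same reporter. At 30 million cells/mL the cultures should still be in exponential growth, an appropriate state for comparing housekeeping promoters. Thin spirochetes and autofluorescent medium can make the weakest signals hard to resolve, but chromosomal mCherry identifies cells independently of GFP, and poor resolution at the bottom hardly affects selection of the top four.

Finally, a very strong promoter could burden cells and favor inactivated reporters. Nothing stated suggests this, and independent pools would probably differ in how far such variants had spread. The common backbone likewise makes large copy number differences unlikely.

Consistently dim pools can therefore be taken, with high confidence, as weak expressers under these conditions. Provided their histograms show no separate bright population, leave them off the order and synthesize variants of the four brightest.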